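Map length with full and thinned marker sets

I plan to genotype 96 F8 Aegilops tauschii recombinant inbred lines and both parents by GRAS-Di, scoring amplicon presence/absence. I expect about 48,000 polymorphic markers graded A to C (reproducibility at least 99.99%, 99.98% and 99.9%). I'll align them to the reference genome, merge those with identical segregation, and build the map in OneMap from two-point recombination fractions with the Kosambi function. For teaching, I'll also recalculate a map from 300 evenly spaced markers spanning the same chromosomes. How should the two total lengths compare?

Both maps cover the same meioses, so with perfect genotypes their lengths would be similar. Spacing of roughly 4 cM in the thinned set would miss very few crossovers. The difficulty is that scoring errors don't cancel between the maps, because true length is fixed while false length accumulates with every marker.

An isolated wrong call looks like two breakpoints in one line. Among 96 lines that adds about 2% apparent recombination, or roughly 1 cM after correcting for selfed inbred lines. Summing two-point distances counts all of it. Merging identical markers doesn't help, since a marker with an error is no longer identical to its neighbours and survives as its own bin.

Your full set contains about 4.6 million calls. Taking the grade limits as rough error rates, 0.01% gives 460 errors and about 500 cM of extra length, while 0.1% gives 4,600 errors and nearly 5,000 cM. The true map is probably around 1,000 to 1,500 cM. Actual rates could be better than those limits, but keeping inflation below 10% would require fewer than roughly three errors per 100,000 calls. Dropping grade C would therefore help without necessarily curing it. The thinned set has only 28,800 calls, so the same rates add about 3 to 30 cM.

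Residual heterozygosity, about 0.8% at F8, adds to the problem. In heterozygous stretches, dominant markers from both parents score as present, so interleaved markers appear to switch parent repeatedly.

Expect the full map to be substantially longer, plausibly from one and a half to several times the thinned map, with the 300-marker length closer to the truth. Before trusting the dense distances, mask isolated double recombinants and heterozygous stretches and then rebin, or use multipoint estimation with an explicit error probability. Plotting length against marker number would show students the inflation nicely.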